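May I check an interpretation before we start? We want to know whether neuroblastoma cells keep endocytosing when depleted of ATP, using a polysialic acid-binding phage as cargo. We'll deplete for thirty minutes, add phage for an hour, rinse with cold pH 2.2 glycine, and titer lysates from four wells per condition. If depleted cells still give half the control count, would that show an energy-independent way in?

Your evidence for entry would be that the cargo comes back with the cells. A bulk measurement of that sort can't distinguish material that has joined a structure from material resting against it, and credits both. Surface chemists face this when nanoparticles settle onto an oil-water boundary, probably after clumping, and their stiffness probe reads the deposit as a film embedded in the interface.

Your deposit would be phage attached to polysialic acid outside the cell. Attachment needs no ATP, so it would raise the count even if endocytosis had stopped entirely. You could end up proposing a pathway that doesn't exist.

I wouldn't trust the glycine to prevent this, because it can distort the cells and still leave this phage on them. Proteases achieve only partial inactivation. Instead, give three five-minute incubations at 37 °C in fresh medium with 1 mg/mL soluble polysialic acid, maintaining the depletion, and wash away the displaced phage with five changes of PBS. Cells loaded at 4 °C should then fall to background. For each condition, run matched cells without lysis, make sure their titer is well below the lysed titer, and interpret only the difference.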